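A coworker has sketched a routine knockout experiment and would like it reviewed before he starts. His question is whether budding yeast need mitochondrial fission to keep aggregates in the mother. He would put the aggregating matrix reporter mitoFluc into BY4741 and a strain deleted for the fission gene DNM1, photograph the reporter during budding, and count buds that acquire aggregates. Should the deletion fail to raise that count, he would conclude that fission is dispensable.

The count is useful, but the design cannot support that conclusion. In BY4741, dnm1Δ leaves mitoFluc aggregates mainly in net-like mitochondria, and fewer buds inherit them. When the fusion gene FZO1 is also deleted, mitochondria stay tubular and more buds inherit aggregates than in wild type. Fission and fusion stop in both mutants, so he would see only one of two opposite outcomes.

His most important change is to image a mitochondrial marker alongside the reporter, recording shape and aggregate position as he counts. A tubular single mutant would suffice. With the nets that this strain forms, he should add dnm1Δ fzo1Δ before interpreting anything. A workable order is to delete DNM1, then FZO1, and integrate the reporter last.

Aggregates still merge in that double mutant, though more slowly than in wild type. To probe this remaining clustering, he should add dnm1Δ mgm1Δ, which cannot fuse inner membranes. Its clustering nearly stops, and its inheritance is the highest of the four strains.

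To watch merging, he should use an inducible reporter with 1 µM β-estradiol. Aggregates appear after about 90 minutes, and he can track them from 120 to 210 minutes after induction. Constitutive expression usually leaves just one or two aggregates in wild type, but is enough to reveal the inheritance defect.

He should calculate the fraction of all buds that receive any aggregate. Because inheritance increases with aggregate number, he should next compare cells with matched counts to learn whether number accounts for the differences.

These strains will not decide whether nets conceal a fission defect or the fusion deletion itself impairs retention. I recommend proceeding with the expanded design, showing dnm1Δ because it alone lacks just a fission gene, and presenting the double mutants as the effect of losing fission and fusion together.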